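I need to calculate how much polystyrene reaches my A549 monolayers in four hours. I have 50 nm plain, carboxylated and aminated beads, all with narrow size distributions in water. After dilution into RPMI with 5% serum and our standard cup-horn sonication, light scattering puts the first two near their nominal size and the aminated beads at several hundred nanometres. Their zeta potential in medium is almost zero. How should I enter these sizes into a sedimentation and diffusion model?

Check the aminated diameter before modelling it, because your preparation may have produced it. Sonication can aggregate these beads in serum-containing medium while leaving the other two surfaces dispersed. Even with almost no zeta potential, they can start out mostly single if simply vortexed. Modelling avoidable clusters would build a handling effect into your dose comparison.

1. Split a fresh dilution of each type. Vortex one half, sonicate the other, and read both immediately beside a medium blank.
2. Drop sonication wherever it alone adds larger peaks or broadens the distribution. Use the gentlest treatment that repeatedly gives one main peak near bead size and a polydispersity index around 0.2 or less. If neither works, examine the medium, concentration and stock.
3. Confirm mostly single beads by electron microscopy, since scattering overweights rare clusters.
4. Measure again after four hours at 37°C, and run the model with both starting and final sizes.

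The evidence for this effect covers few conditions, so let your own aliquots decide. If the preparation changes, repeat any exposures you want the new model to describe.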